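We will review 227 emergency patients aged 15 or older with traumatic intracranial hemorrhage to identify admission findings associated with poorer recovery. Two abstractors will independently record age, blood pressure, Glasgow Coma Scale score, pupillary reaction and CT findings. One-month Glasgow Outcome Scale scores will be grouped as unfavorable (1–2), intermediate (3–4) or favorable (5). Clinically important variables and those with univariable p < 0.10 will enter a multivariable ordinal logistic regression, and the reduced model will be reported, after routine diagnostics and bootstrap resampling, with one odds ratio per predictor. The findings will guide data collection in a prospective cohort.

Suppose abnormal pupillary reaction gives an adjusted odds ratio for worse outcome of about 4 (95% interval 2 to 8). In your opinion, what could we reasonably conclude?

Let's trace a pupil finding from the bedside to the odds ratio. First the patient must reach the emergency department and have a hemorrhage diagnosed, so prehospital deaths are left behind, which defines our population. The finding then passes into the chart and through two abstractors. Eye injury, drugs or recording errors could mislabel some pupils, but errors unrelated to outcome would usually weaken an association.

The finding also travels to the treating team, where it may prompt surgery or withdrawal of support. Could that create our result? Treatment limitation would have to explain most of a fourfold difference in odds. It may contribute, but unreactive pupils often signal herniation or brainstem injury, so it is unlikely to be the whole explanation. At one month, we collapse five outcome scores into three groups, leaving behind finer distinctions and later recovery while preserving the order.

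Next the model merges two comparisons, scores 1–2 versus 3–5 and scores 1–4 versus 5, into one odds ratio. If pupils mattered greatly at one boundary and hardly at all at the other, that number would mislead. However, severe brain injury should both increase death and reduce good recovery, and checking proportional odds is part of routine diagnostics for this model. Illustrative ratios of 3 and 5 would leave our message intact.

Finally, variable selection discards weaker predictors and can flatter the survivors. Pupillary reaction would enter on clinical grounds anyway, and bootstrapping that repeats the selection will show its stability. Modest inflation is plausible, but hardly enough to erase this effect.

With satisfactory diagnostics, we can conclude that abnormal pupillary reaction is associated with poorer one-month recovery after adjustment for the retained variables. The odds of falling on the worse side of either boundary are about four times higher, with twofold to eightfold compatible with the data. This does not establish fourfold risk or causation, but it does justify standardized pupil recording in our prospective cohort.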